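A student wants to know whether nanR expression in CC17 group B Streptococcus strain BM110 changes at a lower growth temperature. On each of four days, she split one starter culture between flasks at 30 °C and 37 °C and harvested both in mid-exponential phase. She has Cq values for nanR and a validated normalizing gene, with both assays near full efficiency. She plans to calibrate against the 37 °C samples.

Ordinary calibration against BM110 misleads when that strain stands in for its lineage. About 91% of CC17 isolates have SagCOH1II, a restriction-modification system that blocks transformation and raises nanR through methylation. Easily transformed BM110 lacks it and reads as low as a deletion mutant.

Here, however, each pair of flasks shares one starter, so carriage cannot differ. Template doubles every cycle, making normalized expression proportional to 2^(−ΔCq), where ΔCq is the nanR Cq minus the normalizer Cq. Dividing the 30 °C value by the 37 °C value gives 2^(−ΔΔCq). She should proceed as planned, treating days as replicates.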